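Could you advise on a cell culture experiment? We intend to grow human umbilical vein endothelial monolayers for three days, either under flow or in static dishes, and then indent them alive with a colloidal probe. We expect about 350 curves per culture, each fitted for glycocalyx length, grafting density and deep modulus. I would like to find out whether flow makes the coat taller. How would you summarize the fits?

Begin with a scatter plot of log deep modulus against log length, before calculating any culture means. Flow might change how much surface carries a coat as well as its height, and a mean would blend the two.

Excised mouse aorta shows the danger. Its coated areas fit long and soft, while depleted areas fit short and some five times stiffer. Those short values most likely come from the model treating the cell's rising stiffness as a brush, though a remnant coat may add to them. In monolayers, this is a pattern to anticipate and test for.

A single long, soft group lets you average normally. If you find two groups, treat a sister culture with hyaluronidase at 5 U/ml for 2 h. The short, stiff group should gain curves with neither center moving much. Failing that, stain the glycocalyx before interpreting the groups.

When the enzyme test passes, try sorting the curves, for instance with a two-component Gaussian mixture on both log quantities. Report each culture's coated fraction, and judge whether flow makes the coat taller from coated sites only.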